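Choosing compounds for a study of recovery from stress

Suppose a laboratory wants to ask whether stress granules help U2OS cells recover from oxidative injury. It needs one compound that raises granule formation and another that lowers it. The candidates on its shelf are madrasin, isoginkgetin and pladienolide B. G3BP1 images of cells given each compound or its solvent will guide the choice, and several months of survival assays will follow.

Image each candidate and its vehicle both with and without arsenite (0.25 mM, final 30 minutes), and identify any drug-induced puncta before assigning compounds to groups.

Images of resting cells would misdirect the whole project. Isoginkgetin (100 μM, 4 hours) and pladienolide B (0.5 μM, 24 hours) would seem inactive, although both nearly abolish arsenite-induced granules. Madrasin would seem to be the inducer, although its puncta are not canonical stress granules.

Measure granule area and the percentage of positive cells at several pretreatment times, since six hours of pladienolide B only makes granules smaller. Stain drug-induced puncta for eIF3b, eIF4B and RPS6. Separately test cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM) alongside canonical granules. Madrasin puncta lack these markers and withstand both agents.

Suppression probably reflects scarce cytoplasmic mRNA, but isoginkgetin could act on translation or condensation, so altered survival cannot automatically be credited to granules. Take forward suppressors that also work against thapsigargin (1 μM, 1 hour), and do not use madrasin as the inducer.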